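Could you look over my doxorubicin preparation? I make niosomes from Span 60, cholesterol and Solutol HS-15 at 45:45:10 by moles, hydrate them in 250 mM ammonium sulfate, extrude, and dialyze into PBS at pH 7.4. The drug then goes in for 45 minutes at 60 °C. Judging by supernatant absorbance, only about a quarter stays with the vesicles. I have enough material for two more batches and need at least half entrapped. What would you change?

Load at room temperature, with pH 9 Tris outside the vesicles. Rigid liposomes need 60 °C to admit doxorubicin, but your membranes admit it unheated, and heat appears to drain the gradient that holds it inside. Replacing PBS with Tris should roughly double room-temperature entrapment, probably because more drug is uncharged and able to cross.

1. Make the next film at 55:35:10, since less cholesterol helps modestly.
2. Hydrate in 120 mM ammonium sulfate. Your stronger solution is unlikely to improve loading and can enlarge the vesicles.
3. Sonicate and extrude while they are empty, because sizing can release cargo.
4. Shortly before loading, exchange into 0.1 M Tris, pH 9.0.
5. Add 0.2 mL of 1 mg/mL doxorubicin in saline to 1.8 mL of vesicles. About 2 mg of membrane material in that volume is a reasonable start.
6. Leave the mixture unstirred in the dark at room temperature. Sample at 15, 30 and 60 minutes, since entrapment can peak and then decline.
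7. Keep part of each sample whole and promptly pellet the remainder at 4 °C. Dilute suspension and supernatant equally in 1:1 isopropanol and Tris, and read at 482 nm against matched standards. Percent entrapment is 100 × (1 − supernatant concentration/total concentration).

Use your second batch for vesicles with Tris both inside and outside. Roughly a third of the drug may associate with these, so you cannot credit all uptake to the gradient. Alkali can also precipitate or degrade doxorubicin, so spin a tube without vesicles and compare total drug before and after incubation.

Expect somewhat over half to about two thirds entrapped, and remove the free drug before use. The evidence behind these conditions is limited, so heat one aliquot to 60 °C to confirm the difference in your hands.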